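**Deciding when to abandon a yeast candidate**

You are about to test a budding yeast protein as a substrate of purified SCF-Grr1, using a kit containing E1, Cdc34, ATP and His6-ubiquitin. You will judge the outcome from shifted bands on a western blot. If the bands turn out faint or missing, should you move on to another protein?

First repeat the reaction with untagged ubiquitin at the same concentration. His6-ubiquitin can disguise a good substrate: it supports only weak modification of MCAK by SCF-Fbxw5, a reaction that runs much faster with the untagged form. Whether this carries over to Grr1 is an open question, so run the two forms side by side. Sample at matching times before the plateau, include tubes without ligase, and probe for your yeast protein. Let the untagged reaction decide whether the candidate stays.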